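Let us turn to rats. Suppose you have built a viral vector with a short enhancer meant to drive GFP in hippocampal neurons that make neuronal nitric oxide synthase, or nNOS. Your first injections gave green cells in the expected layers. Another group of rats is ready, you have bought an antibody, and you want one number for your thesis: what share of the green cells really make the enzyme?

Habit says to perfuse with 4% paraformaldehyde, but that can mask nNOS and perhaps halve your answer. Reduce the strength as well as the time: fix briefly in 1%, with no 4% anywhere. The evidence is limited and comes from mice, so pilot the timing and stain 4% rat tissue alongside. Then divide double-positive cell bodies by all green cell bodies and multiply by 100. Expect pyramidal cells to light up, which disqualifies them as negative controls. And remember that your number still omits neurons stained only in their processes.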